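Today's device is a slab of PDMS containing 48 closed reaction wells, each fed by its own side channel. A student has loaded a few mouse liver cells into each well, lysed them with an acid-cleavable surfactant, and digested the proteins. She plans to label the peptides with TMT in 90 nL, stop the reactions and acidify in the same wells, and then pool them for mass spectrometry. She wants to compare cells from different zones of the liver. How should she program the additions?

The choice that matters most is the quencher. In a tube you would use hydroxylamine. Inside PDMS, hydroxylamine followed by formic acid can produce bubbles and darken the channels, and a bubble can push a sample out of its well. You might blame carbon dioxide from the bicarbonate buffer, TEAB. But you can keep that buffer and avoid the trouble by quenching with Tris, whose primary amine consumes the spare tag.

Let's follow one well. Ideally, she has already coated it with 0.01% dodecyl maltoside for an hour, rinsed it and dried it, since an albumin coating would compete for label. She should also have left out protease inhibitors, which hinder digestion.

She delivers freshly prepared TMT in 10% acetonitrile with 100 mM TEAB, because neat acetonitrile escapes through the polymer, and labels for an hour. Next she adds 30 nL of 200 mM Tris, pH 8, giving 50 mM, and shakes for a full hour. Why so long? Mixing alone can take twenty minutes.

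Then she adds 120 nL of 10% formic acid to reach 5%, and holds the device at 40 °C for 55 minutes to cleave her surfactant. Notice that the well must now hold 240 nL. Finally, she pools and desalts on C18.

The hydroxylamine problem is a qualitative observation from one platform, and its chemistry is unproven. She should therefore rehearse in an empty device, photographing each step. The wells should stay clear after acidification. If they don't, she omits the quencher and TEAB in turn to find the cause. She can also add unlabeled peptide after the quench, and increase the Tris time or concentration if it picks up tags. When the spectra arrive, she searches with TMT as a variable modification and counts fully labeled matches separately from partly labeled ones.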